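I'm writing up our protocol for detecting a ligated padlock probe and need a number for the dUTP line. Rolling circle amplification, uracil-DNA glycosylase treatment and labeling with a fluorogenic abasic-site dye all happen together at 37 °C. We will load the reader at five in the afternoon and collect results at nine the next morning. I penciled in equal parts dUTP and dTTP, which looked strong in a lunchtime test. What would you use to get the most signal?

Pencil in 1% dUTP instead, meaning 10 µM dUTP with 990 µM dTTP, and confirm it over a complete 16-hour run. The ranking of mixes flips in this reaction. Heavy substitution is ahead for something like 100 minutes, which covers a lunch break, whereas less than about 2% gives more light after long incubation. Equal parts could be 25-fold too high or more. Quenching between neighboring labels is a plausible cause, though it is not established.

Tonight, set up wells with 0, 5, 10, 20, 100 and 1,000 µM dUTP, bringing each to a combined 1,000 µM with dTTP. Leave everything else identical and collect readings until nine. Deduct the zero-dUTP background and compare the morning values, checking whether the sparse mixes kept rising while the rich ones plateaued. If 5 µM is best, try 2.5 and 1 µM next. Replicate the top concentration and those on either side before finalizing the protocol.

My number has little backing across different systems, so recheck it whenever the probe, enzyme, dye or nucleotide concentration changes.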